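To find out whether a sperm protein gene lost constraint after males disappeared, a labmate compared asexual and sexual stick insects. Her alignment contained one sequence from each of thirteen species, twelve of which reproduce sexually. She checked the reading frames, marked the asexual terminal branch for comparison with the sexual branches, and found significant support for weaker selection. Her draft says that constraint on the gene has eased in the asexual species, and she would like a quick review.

Keep the analysis and report it as drafted. Separate RELAX runs are needed when a test clade holds several lineages, since one can dominate their shared K and conceal an opposite shift in another. Only one of her thirteen species is asexual, so her K describes a single branch and there is nothing to subdivide. A significant K below 1 has its usual meaning of relaxed selection. She should give K, the p-value and the reference set, without extending the claim to loss of function.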